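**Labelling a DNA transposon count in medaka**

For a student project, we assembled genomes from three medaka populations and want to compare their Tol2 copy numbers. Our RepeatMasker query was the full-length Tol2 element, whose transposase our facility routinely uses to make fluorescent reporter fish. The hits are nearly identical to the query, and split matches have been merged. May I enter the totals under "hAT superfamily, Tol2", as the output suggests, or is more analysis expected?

The telling detail is that your only query encodes a working, well-characterised hAT transposase. Extra analysis is needed when a family's classification rests on a database name alone, as with some fish entries called Mutator. One mistaken name then misassigns every copy, so you would align the family to trusted catalytic domains before counting. Tol2's membership is already established from its protein, and your near-identical hits plainly belong to it. Enter the totals under the heading you propose and compare the populations as planned.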